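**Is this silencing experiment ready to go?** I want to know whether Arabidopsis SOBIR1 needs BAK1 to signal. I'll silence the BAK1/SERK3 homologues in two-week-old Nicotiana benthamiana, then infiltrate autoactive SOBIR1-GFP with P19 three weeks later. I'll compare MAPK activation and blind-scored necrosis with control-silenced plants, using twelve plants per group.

**Best answer**

You are removing a whole protein to test one of its jobs. Anything else it supports goes too, and the job you had in mind gets credit for the entire loss. In cell-free translation, for instance, mutating a secretory protein's export signal can also prevent sugar attachment nearby, leaving two defects under one label.

Your second defect would be a shortage of receptor, which would make BAK1's signalling role look larger than it is.

Silencing BAK1 does lower SOBIR1 protein, even though inactivating SOBIR1's own kinase raises it, so the plan needs more. Immunoprecipitate the receptor from equal total protein at about 40 hours and compare amounts. In unsilenced plants, also co-express it with a neutral control, wild-type BAK1, or untagged dominant-negative BAK1 D416N or C408Y. Once receptor levels match, divide its Pro-Q Diamond phosphate stain by its Sypro Ruby protein stain. A lower ratio and less necrosis than with wild-type BAK1 would support a signalling role.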